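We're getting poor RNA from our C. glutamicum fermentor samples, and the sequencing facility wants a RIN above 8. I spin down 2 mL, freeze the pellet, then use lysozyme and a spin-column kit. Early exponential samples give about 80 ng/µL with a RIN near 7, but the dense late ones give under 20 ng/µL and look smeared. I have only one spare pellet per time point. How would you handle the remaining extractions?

Switch to bead beating, because C. glutamicum resists lysozyme, especially late in culture, and RNA degrades during the slow digestion. Hold the spares at minus 80 °C until the method works on a fresh dense culture.

Add 1 mL TRIzol directly to each frozen pellet and beat with 0.1 mm zirconia beads for three 45-second bursts at about 6 m/s, icing between them. Kit lysis buffer with mercaptoethanol also works.

Dense pellets can overload the extraction, so divide that lysate into portions equivalent to about 1 mL at OD 10, top up with TRIzol and freeze the extras. Finish with chloroform separation, column cleanup and DNase, treating every time point alike.

If late samples still smear, they probably degraded before freezing, so ask about rRNA-depleted libraries, which tolerate lower RINs. Next time, spin for 30 seconds and snap-freeze.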